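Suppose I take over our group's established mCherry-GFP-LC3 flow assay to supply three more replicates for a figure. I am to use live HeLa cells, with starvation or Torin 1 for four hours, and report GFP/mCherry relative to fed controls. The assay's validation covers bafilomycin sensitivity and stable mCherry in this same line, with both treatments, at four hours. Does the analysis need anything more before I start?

The thing that would make me distrust this ratio is red falling together with green. That can happen, for instance in MCF-7 cells starved for six hours, and the division then wipes out much of the response. What one lab sees is not always what another sees, which is why the right test is to examine both channels in one's own cells, fed and starved, with and without bafilomycin A1.

Our validation already answers that question. It covers my line, both of my treatments and my time point, and mCherry is stable under those conditions. There is no shared loss to cancel. Dividing by red simply reduces the spread due to reporter expression, and it keeps my replicates comparable with the rest of the figure.

I will gate live singlets with the existing template, look over both channels as usual, calculate GFP/mCherry and express each sample relative to its fed control. A new drug or a different duration would send me back to the individual colours. This job involves neither, so I will run the three replicates and report the ratio.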